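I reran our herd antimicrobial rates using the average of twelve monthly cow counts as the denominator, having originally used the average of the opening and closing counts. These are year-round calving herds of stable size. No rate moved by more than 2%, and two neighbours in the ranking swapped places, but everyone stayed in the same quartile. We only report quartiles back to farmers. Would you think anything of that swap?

No, I wouldn't think anything of it. Two herds with nearly identical rates can swap places with any small change in the denominator, and shifts of 2% or less are what you'd expect in stable, year-round calving herds. Nobody changed quartile, so the farmers get the same message either way.

Keep your original opening and closing average, which is easier to collect, and send the reports out. One sentence in the methods will cover it: "Using the mean of twelve monthly cow counts changed no herd's rate by more than 2% and altered no quartile assignments."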